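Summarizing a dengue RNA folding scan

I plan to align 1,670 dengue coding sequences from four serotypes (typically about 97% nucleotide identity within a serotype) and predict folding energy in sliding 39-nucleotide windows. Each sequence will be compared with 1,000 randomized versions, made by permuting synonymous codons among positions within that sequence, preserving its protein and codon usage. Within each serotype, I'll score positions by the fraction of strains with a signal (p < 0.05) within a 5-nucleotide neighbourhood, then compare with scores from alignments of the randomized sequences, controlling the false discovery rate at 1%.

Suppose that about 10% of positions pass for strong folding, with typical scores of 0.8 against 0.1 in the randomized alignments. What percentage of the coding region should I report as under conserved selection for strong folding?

The obvious reading is that 10% of the coding region is under conserved selection, since 0.8 far exceeds 0.1 and the false discovery rate is controlled.

However, that comparison treats the strains as independent. At 97% identity, two strains differ by only about one nucleotide per 39-nucleotide window, so a window that folds strongly by chance in their ancestor will do so in most of them. Shuffling each sequence separately destroys this shared ancestry and scatters chance signals across different positions. Without any selection, about 5% of windows would be flagged, and the neighbourhood rule could plausibly expand that to roughly 10% of positions. Those would score high in the real alignment, especially where variation is low, against about 0.1 in the randomized ones. False discovery control cannot repair this mismatched null.

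You would need a null that simulates synonymous changes along each serotype's tree, preserving local variability. Your result could arise from ancestry alone, so report the 10% only as positions with shared predicted strong folding. It does not support any percentage under selection.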